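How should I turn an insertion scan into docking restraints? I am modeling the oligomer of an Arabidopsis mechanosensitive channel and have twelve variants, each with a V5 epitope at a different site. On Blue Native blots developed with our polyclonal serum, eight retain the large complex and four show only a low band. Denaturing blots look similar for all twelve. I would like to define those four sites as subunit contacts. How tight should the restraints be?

Leave them out until you know that those variants really assemble badly. Serum can miss an intact complex while staining a smaller species strongly, for instance when an insertion destroys an epitope that is normally exposed in the oligomer. Your restraints could end up describing antibody binding sites, and denaturing blots would not warn you.

Verify membrane targeting and extraction, then probe paired native blots of the same extract with serum and anti-V5. Optimize each concentration on native material, with untagged, null and functional tagged controls. Anti-V5 can miss complexes too, so also record channel activity and test complementation.

Then sort the sites. Drop any with a specific full-size band on either blot, since some complex forms, and do not use band intensities as weights. Mark active variants lacking that band as unresolved. Keep those where both antibodies detect only smaller forms and function is correspondingly altered.

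Even these deserve only loose, ambiguous restraints, because an insertion can destabilize an oligomer from outside the interface. Dock with and without them to see how much your model depends on them.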